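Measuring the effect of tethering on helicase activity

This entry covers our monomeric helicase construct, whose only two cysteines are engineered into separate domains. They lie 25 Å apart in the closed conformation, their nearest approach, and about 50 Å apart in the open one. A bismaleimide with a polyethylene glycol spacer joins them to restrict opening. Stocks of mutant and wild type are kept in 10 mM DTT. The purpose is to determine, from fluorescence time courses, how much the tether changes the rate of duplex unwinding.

The natural first choice of baseline is the mutant without crosslinker in ordinary reducing buffer, and for this construct it is correct. That control becomes misleading when engineered cysteines lie about 4 Å apart, where they can form a disulfide that locks the protein and may withstand 10 mM DTT. Ours come no nearer than 25 Å, far beyond the reach of a disulfide. The protein cannot tether itself, so follow the standard procedure.

1. Reduce one batch of mutant with fresh 10 mM DTT. Maleimides react with free thiols, and exposed cysteines can oxidize during storage.

2. Desalt into thiol-free buffer at about pH 7. Leftover DTT would consume the crosslinker.

3. Split the batch immediately, adding crosslinker to one half and the same volume of solvent to the other. This gives both samples the same handling history. Keep the protein dilute to favor links within one molecule.

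4. Quench both halves with DTT and exchange them into assay buffer containing 10 mM DTT. The tether is stable to this treatment, and the control's cysteines stay reduced.

5. Check the extent of crosslinking by gel or another validated method, and look for linked dimers. Incomplete reaction dilutes the effect of the tether, while dimers may have a different activity and should be removed.

6. Measure the protein concentrations again, since recovery from desalting varies. Assay both halves and wild type at matched concentrations with the same substrate and ATP. Wild type shows whether the substitutions themselves affect unwinding.

7. Include a reaction without ATP to measure background, and fit the early, linear part of each trace. Late readings can hide differences as substrate runs out.

8. Divide the crosslinked rate by the untreated rate, and repeat with independent preparations to estimate uncertainty. Report this ratio as the effect of tethering, together with the fraction crosslinked.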